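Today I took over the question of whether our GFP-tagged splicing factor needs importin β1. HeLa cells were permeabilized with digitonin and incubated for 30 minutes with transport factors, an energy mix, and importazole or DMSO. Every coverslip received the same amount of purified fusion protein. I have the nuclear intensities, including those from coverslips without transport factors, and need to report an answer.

Could there simply be less protein in the drug samples? That worry belongs to living cells expressing a transfected plasmid, where importazole sometimes lowers total levels within hours. Reports vary, so there I would use a non-nuclear control with the same tag and check whole lysates. Here, though, the cargo was pipetted in equally, and nothing depends on its continued expression. I'll do the ordinary analysis: subtract the background without transport factors and compare nuclear intensities across replicates. A reproducible reduction with the drug supports importin β1 dependence.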